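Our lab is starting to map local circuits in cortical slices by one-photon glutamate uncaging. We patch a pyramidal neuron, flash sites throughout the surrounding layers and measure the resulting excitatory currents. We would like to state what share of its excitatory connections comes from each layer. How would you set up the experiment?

Plan to switch off parvalbumin interneurons around each flash. Uncaging makes them spike first, apparently preventing some excitatory cells from firing, so ordinary maps read low by a layer-dependent amount. No single correction factor fixes that, and GABA-A antagonists provoke epileptiform discharges.

Express halorhodopsin in these interneurons across the grid. Start 593 nm illumination 7 ms before the flash and end it 60 ms after, verifying that it stops their spikes. Calculate layer shares from these maps, treating the inputs as lower bounds. Supporting data are sparse, so also map each neuron without yellow light and report the ratio by layer.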